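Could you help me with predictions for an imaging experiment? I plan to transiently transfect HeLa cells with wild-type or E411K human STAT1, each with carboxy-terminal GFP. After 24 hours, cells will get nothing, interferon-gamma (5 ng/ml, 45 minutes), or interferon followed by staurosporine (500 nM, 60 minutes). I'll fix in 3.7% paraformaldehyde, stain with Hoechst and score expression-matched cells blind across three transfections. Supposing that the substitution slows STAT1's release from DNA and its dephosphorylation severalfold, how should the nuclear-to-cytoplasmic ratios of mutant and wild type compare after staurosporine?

Interferon-gamma drives phosphorylation of STAT1 on tyrosine 701, and the resulting dimers enter the nucleus. To leave, they must release DNA and be dephosphorylated. Staurosporine blocks the JAK kinases, preventing rephosphorylation, so the chase reveals how quickly the nuclear pool drains. Wild-type STAT1 loses most of its phosphate in roughly 15 to 30 minutes, so an hour should largely reverse its accumulation while leaving much of a severalfold slower mutant in the nucleus.

HeLa cells have their own STAT1, which could pair with the mutant and soften its phenotype. However, transiently expressed protein is usually in considerable excess, so mixed dimers should only modestly narrow the gap.

**E411K should therefore have a clearly higher nuclear-to-cytoplasmic ratio than wild type after staurosporine.** Both should be cytoplasmic to evenly distributed in untreated cells and strongly nuclear after interferon alone. After the chase, wild type should return towards its resting ratio of roughly one or below, while the mutant stays enriched in the nucleus, though probably below its peak.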